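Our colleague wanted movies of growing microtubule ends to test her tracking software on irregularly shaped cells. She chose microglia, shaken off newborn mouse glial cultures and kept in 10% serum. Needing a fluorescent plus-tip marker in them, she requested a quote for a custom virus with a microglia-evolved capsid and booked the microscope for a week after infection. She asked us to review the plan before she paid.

Comet tracking needs only faint, even fluorescence, and these cultures can reach that within two days using the catalogue capsid AAV-DJ. The custom capsid and the week's wait are therefore probably unnecessary. She should add a single-stranded, CBh-driven AAV-DJ reporter at 5 × 10^4 vector genomes per cell and film two days later. No detectable rise in inflammatory markers is expected. Because laboratories differ in their success, she should first check a few wells for trackable comets and compare inflammatory transcripts with those of untreated cells.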